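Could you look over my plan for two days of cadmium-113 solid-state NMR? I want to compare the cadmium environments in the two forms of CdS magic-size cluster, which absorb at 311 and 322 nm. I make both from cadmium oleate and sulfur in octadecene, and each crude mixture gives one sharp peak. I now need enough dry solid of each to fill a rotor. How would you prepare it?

Most people would precipitate those batches, but washing can turn some oleate-capped clusters into ordinary quantum dots, which would contribute to your spectra. Synthesize them again with phenylacetic acid replacing oleic acid, since those clusters withstand purification better. Labs differ on this, so check a washed, dried aliquot for new longer-wavelength absorption.

Control temperature during drying, storage and spinning, which heats the rotor. Even powders can switch from 322 to 311 nm at 15 °C, and back at 50 °C. Measure promptly, and confirm the absorption peak after unpacking.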